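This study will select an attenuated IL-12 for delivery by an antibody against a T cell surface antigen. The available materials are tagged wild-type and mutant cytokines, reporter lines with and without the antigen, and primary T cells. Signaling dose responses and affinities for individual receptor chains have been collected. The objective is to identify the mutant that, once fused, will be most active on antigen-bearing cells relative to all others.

Selection variable. Candidates will be ranked by loss of binding to intact cells expressing the complete receptor. Potency alone cannot separate defective capture, which an antibody can replace, from a later defect in a cytokine that remains cell-bound. Individual-chain affinities will serve only to locate defects.

Binding analysis. Mutants and wild type will be titrated without the targeting antibody, whose binding would mask differences. The initial range will be 10 pM to 1 µM, adjusted to saturate wild type. Flow cytometric signal from the shared tag will be corrected by subtracting that of receptor-negative cells. Rankings will be confirmed on activated T cells.

Advancement. A candidate must combine strongly diminished cell binding with signaling at high concentrations. Mutants at the p40 interface will be examined first. Weak agonists with normal binding will be deprioritized, because little rescue is expected and off-target cells may sequester them.

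Primary endpoint. Rescue is defined as EC50(control fusion) / EC50(targeted fusion), where the control carries an irrelevant antibody in the same format. Both reporter lines will receive dilutions encompassing wild-type and untargeted mutant potency. Values near one indicate no benefit. Fold attenuation will not be used as an estimate of rescue.

Specificity. Rescue must be absent in the antigen-negative line and decrease with rising concentrations of free blocking antibody.

Cis activity. Dye-labeled antigen-positive and unlabeled antigen-knockout activated T cells will be combined 1:1 and stimulated for 30 minutes. The targeted fusion must increase phospho-STAT4 over the control exclusively in the labeled population.

Model relevance. Antigen and receptors will be quantified with calibration beads and saturating antibodies, and their ratio compared between reporters and tumor-infiltrating T cells.

Limitations. The selection criterion has sparse support, and its mechanism is inferred, so final nomination requires measured rescue. It does not extend to protease-activated formats or delivery from neighboring cells.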